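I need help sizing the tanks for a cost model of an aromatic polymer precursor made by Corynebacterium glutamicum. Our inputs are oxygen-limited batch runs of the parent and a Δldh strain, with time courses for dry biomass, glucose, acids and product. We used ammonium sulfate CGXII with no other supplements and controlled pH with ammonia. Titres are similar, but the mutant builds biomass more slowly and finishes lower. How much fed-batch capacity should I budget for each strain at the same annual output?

A quick extrapolation would treat the mutant's weak growth as permanent and could steer you towards the more expensive process. Your medium appears to lack urea. That can roughly halve Δldh biomass under these conditions, while restoring it can give approximately parental growth. Resolve this before sizing anything.

1. Calculate grams of product per gram of dry biomass at the same elapsed time. Similar titre from fewer cells already justifies shortlisting the mutant. Do not multiply this ratio by parental biomass for your forecast, because the advantage is likely to shrink in fed-batch.
2. Commission replicated batches of both strains, plus and minus 5 g/L filter-sterilised urea, with ammonium sulfate retained. If funds cover only one mutant batch, supplement it. Specify equal volume, agitation and airflow, as zero dissolved oxygen does not define supply, and request acid control for early pH increases.
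3. Collect ammonia totals, residual ammonium, and organic and amino acid profiles. Approximate the nitrogen added by the controller as 14 × (lactate + acetate + 2 × succinate), which converts acids in mol/L to nitrogen in g/L. Low-acid cultures receive less. Urea also yields CO2, however, so an adequate nitrogen balance does not exclude a benefit.
4. Confirm that growth and glucose consumption recover while production remains favourable. Reassay succinate and acetate, since increases would affect purification costs.
5. Run the two strains in fed-batch on that same medium, and take titre, yield and volumetric productivity from those runs.
6. Calculate working volume in litres as annual output in grams divided by the product of titre in g/L, recovery fraction and batches per year. Include turnaround when counting batches.

Label any mutant saving as provisional until then. The effect is supported for only one product and background, its mechanism is unproven, and the dose has not been tuned. Check several oxygen levels for your product before fixing the aeration specification.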